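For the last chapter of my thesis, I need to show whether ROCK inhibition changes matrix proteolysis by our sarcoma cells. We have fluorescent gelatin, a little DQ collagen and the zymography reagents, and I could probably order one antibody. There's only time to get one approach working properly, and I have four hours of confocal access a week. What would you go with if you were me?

I'd use the fluorescent gelatin assay. It shows where cells degrade matrix, and fixed coverslips can wait for your confocal slot or go on a widefield microscope. Spend the antibody on cortactin, to identify invadopodia alongside phalloidin.

1. Treat coverslips with 50 µg/mL poly-L-lysine for 20 minutes, 0.5% glutaraldehyde for 15 minutes and 0.2 mg/mL gelatin for 10 minutes, washing between steps. Quench with fresh 5 mg/mL sodium borohydride for three minutes, wash well and equilibrate in medium.
2. Pilot untreated cells at about 20,000 per well of a 24-well plate, fixing at 4, 8 and 24 hours. Choose a time with clear but separate holes, so you can detect a change in either direction.
3. Compare vehicle, 10 µM Y-27632 and 25 µM GM6001, which should largely abolish metalloproteinase-dependent degradation. Add the drugs once cells attach, at about an hour, and include a cell-free coverslip. If possible, confirm with a second ROCK inhibitor, such as 1 µM H-1152.
4. Fix in 4% paraformaldehyde, stain and mount in antifade. Loss of stress fibres gives you a handy check that the inhibitor worked.
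5. Image 10 to 15 fields per condition in a single plane with fixed settings, choosing them without looking at the gelatin. One experiment should fit into a weekly slot.
6. Check raw images from every condition before thresholding. Contractile cells can sometimes tear gelatin off the glass, so less pulling after ROCK inhibition could pass for less proteolysis. Suspect sharp-edged gaps beside bright, bunched gelatin, especially if they persist with GM6001. Exclude any tears blind and report them separately.
7. Measure degraded area per cell and the percentage of cells degrading, blinded, for 50 to 100 cells per condition. Run at least three independent experiments and do the statistics on their means.

Report cell area separately, because ROCK inhibition changes spreading and could distort a result normalised only to area.

If two pilots show no degradation, switch to zymography of serum-free conditioned medium, normalised to cell number. It needs no microscope, but reports secreted MMP-2 and MMP-9 rather than net proteolysis. DQ collagen is better if your question is specifically about 3D collagen, but it would take more optimisation, reagent and confocal time than you have.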